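Why should a plentiful molecule escape capture? Proteins carrying a histidine tag normally stick to nickel columns, yet those fused to positively charged peptides often run through, although soluble. The tag is possibly covered. Overnight treatment with a mild detergent improves capture.

Likewise, small antibodies that grip the purified blood protein C1r can miss it in serum, probably because its partners conceal the binding sites. Removing the calcium that holds the partners together restores detection. Both methods need access to one small part of their target.

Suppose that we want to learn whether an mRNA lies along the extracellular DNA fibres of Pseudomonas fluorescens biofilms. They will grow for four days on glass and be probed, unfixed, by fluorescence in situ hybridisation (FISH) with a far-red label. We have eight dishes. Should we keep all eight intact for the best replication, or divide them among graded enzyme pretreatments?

The target is being sought on a material to which it may be bound. A partner can occupy the very surface that a probe needs, making the target seem rare. Here the fibre DNA could cover the RNA much as serum partners seem to cover C1r, and eight intact dishes could give eight false negatives. This happens in Pseudomonas aeruginosa, though in P. fluorescens it is only a suspicion.

Take the second course. Unlike the serum complex, the fibres must survive, since location is the question, so digest them only partly. Before hybridisation, treat pairs of dishes with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. The upper two doses expose matrix RNA in P. aeruginosa. If shielding operates here, signal should rise with digestion. Choose the lowest dose giving clear signal on continuous fibres, and confirm it against an equally digested scrambled-probe control.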